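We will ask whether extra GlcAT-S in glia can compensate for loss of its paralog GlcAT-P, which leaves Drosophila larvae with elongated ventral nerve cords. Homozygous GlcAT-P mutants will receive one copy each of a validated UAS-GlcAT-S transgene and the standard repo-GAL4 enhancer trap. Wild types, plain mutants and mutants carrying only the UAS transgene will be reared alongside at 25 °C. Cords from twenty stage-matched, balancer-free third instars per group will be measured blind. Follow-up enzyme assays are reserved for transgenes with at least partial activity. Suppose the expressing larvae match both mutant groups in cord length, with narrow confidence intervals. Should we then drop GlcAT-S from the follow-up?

To drop GlcAT-S, I need unchanged cord length to mean that it supplied no useful activity. Blind measurement, stage matching and narrow intervals make bias or poor power unlikely explanations. The transgene is validated, GAL4 works well at 25 °C, and the UAS-only group covers insertion effects and leaky rescue.

That leaves me assuming that the expressing larvae would otherwise have had the same cords as the mutant controls. Yet only they carry repo-GAL4. This is an insertion in a gene needed for glial development, it produces abundant GAL4 in glia, and glia help shape the cord. As I recall, repo and GlcAT-P are also both on the third chromosome, so combining them would require a recombinant with a different background. If that chromosome lengthens mutant cords while GlcAT-S shortens them, I could get a precise null despite real activity. Cancelling a complete rescue would take quite a coincidence, but a modest driver effect could hide a modest rescue, and partial activity is the criterion for follow-up. None of the listed groups would reveal this.

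I am also assuming that an active enzyme in glia can correct the defect. If GlcAT-P is needed in other cells, such as the haemocytes that deposit matrix around the nervous system, even a perfect substitute might fail. A Golgi enzyme modifies proteins passing through its own cell, and nothing stated shows that glial expression is sufficient.

I would not drop GlcAT-S on this result, because the risk of discarding an active enzyme remains real. I would repeat the comparison with mutants carrying the same driver chromosome alone and mutants expressing GlcAT-P from it. If GlcAT-P rescues while GlcAT-S matches the driver-only mutants, dropping it is justified. Cords shorter than that baseline would earn it the assays, while failure of both enzymes would leave its activity untested.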